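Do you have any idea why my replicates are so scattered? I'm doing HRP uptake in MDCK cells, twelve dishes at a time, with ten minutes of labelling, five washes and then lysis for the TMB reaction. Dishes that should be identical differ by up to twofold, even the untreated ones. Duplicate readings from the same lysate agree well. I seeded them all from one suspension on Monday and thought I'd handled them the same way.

My best bet is uneven carryover of HRP. Cells take up so little that a trace left on the dish can rival the real signal, and your matching duplicates put the problem before the TMB step. In order of likelihood, I'd address these:

1. Washing varies between dishes. Use six washes in ice-cold PBS with calcium, magnesium and 0.2% BSA, leaving the last three for five minutes each, then rinse twice without BSA. Rinse the walls, aspirate completely, and scrape the cells into a fresh tube before lysis to leave plastic-bound HRP behind.

2. Timing and temperature drift across twelve dishes. Stagger starts and stops by a minute, use prewarmed HRP from one batch, and keep the dishes on a 37°C metal block.

3. Cell recovery differs, through uneven seeding, loss during washes or incomplete lysis. Check the monolayers after washing, lyse in 0.1% Triton X-100 for 15 minutes, and normalise to protein by BCA.

To tell these apart, run six untreated dishes at 37°C and six on ice, recording the order and measuring protein. High, erratic readings on ice indicate carryover, a trend with order suggests timing or cooling, and scatter that disappears on normalising points to cell recovery.

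If background remains a large share of the signal, label for 20 to 30 minutes, accepting that some HRP will recycle.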